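You might think that the program with the most confirmed protein interactions is best at finding new partners. But proteins bind copies of themselves far more often than they bind any given stranger. A program that favours self-pairs collects easy, correct answers while discovering hardly any partners.

Likewise, you might believe that activity spreads less strongly in one animal's brain when calcium imaging gives a lower propagation estimate. Yet that estimate falls when few neurons are followed, so unequal counts can separate identical brains. Both scores respond to something besides their advertised subject, and the groups differ in that something.

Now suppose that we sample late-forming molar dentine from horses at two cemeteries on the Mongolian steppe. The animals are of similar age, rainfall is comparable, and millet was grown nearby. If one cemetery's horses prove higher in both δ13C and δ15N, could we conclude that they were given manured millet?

Our score is δ15N, and our counterpart of self-pairs or neuron count is C4 intake, which the carbon tells us is unequal. If wild C4 plants carry heavier nitrogen, we could credit a farmer with what the horses found for themselves.

In semi-arid northern China, wild C4 herbs can run about 2.3‰ above coexisting C3 herbs, roughly 1–5‰ depending on species. Findings elsewhere are mixed, and horses favour grasses, so here it is only a suspicion. Measure both plant types within the same unmanured sites, weighting species by what horses eat. We cannot delete part of a diet as we delete self-pairs, so we subtract: multiply the local offset by the difference in C4 fraction, and take that from the nitrogen gap. Only a clearly positive remainder makes manure a candidate.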